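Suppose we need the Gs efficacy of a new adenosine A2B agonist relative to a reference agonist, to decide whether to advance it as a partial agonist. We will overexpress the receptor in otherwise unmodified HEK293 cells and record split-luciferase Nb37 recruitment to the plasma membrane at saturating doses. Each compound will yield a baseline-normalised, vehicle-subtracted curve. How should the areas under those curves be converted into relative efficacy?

Here Nb37 reports both Gs and a Gq/11-dependent signal, so each area is A = f(S, Q), where S and Q are the two activities. The function need not be a sum. Because Q can differ between agonists, dividing untreated areas need not cancel it.

Set Q to about zero with 1 µM YM-254890, applied for 30 minutes beforehand and throughout recording, alongside 0.1% DMSO controls. The remaining area, A′ = f(S, 0), estimates Gs activity, without any real Gq/11 influence on it. Base the decision on relative efficacy = A′(new) / A′(reference).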